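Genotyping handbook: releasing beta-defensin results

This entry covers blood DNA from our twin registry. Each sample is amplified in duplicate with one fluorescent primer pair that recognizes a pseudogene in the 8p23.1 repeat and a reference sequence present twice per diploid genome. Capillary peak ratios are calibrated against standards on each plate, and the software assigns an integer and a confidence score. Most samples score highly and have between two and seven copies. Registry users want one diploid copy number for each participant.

This paralog ratio test (PRT) counts only amplifiable copies. Pseudogenes accumulate poorly catalogued variants, and one under a primer can hide a copy, giving a reproducible integer that is one too low.

1. Measure several sites in the repeat, preferably in functional genes. Use multiplex ligation-dependent probe amplification or about three PRTs with non-overlapping primer sites and different references. This step matters most, because repeating the original reaction repeats its error. Include high-scoring samples, since confidence scores cannot reveal dropout. Accept calls when independent markers agree.

2. Subtract the independent count from the original call, keeping the sign. A subset at −1 suggests dropout, which averaging would obscure. Losing one reference copy would, in principle, double the ratio instead.

3. Amplify discordant samples with primers outside the original sites, then clone and sequence the products to separate paralogs. With N true copies, expect the variant in about one of N target clones, so high counts need many more clones. To establish the cause, check that variant clones fail under assay conditions while normal clones amplify.

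4. Calculate q as missed copies divided by total copies. If variants are randomly distributed, the chance of undercounting is 1 − (1 − q)^N. For illustration, q = 0.02 gives about 10% at five copies. Measure our own q, because it depends on primers and population, and published evidence is limited.

5. Release unconfirmed integers under "Copies detected by single-locus PRT," with the footnote "Not independently confirmed; primer-site variants can cause undercounting, usually by one copy." Users then know that three means probably three, possibly four. Never raise an individual call without evidence, because most will be right.

6. Compare the registry's distribution with multi-marker data from similar populations to look for a downward shift. Inspect rejected calls too, because they can concentrate at high copy numbers and lower the distribution further.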